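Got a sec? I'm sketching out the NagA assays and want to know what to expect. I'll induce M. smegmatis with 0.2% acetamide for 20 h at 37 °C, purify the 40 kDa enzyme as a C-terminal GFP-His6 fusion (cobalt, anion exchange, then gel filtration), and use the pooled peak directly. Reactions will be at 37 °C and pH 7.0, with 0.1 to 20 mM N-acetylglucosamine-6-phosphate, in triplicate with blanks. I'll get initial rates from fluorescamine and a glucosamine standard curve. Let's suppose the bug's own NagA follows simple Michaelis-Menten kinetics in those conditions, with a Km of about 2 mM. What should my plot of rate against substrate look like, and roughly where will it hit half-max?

Fluorescamine was developed for amino acids and peptides, and it relies on an unprotonated primary amine being present with few competitors. This reaction suits it: the substrate's nitrogen is acetylated and unreactive, while the product, glucosamine-6-phosphate, has a free amine. Protein contributes a constant background that the blanks remove, provided the buffer is free of amines such as Tris. The phosphorylated product may respond somewhat differently from the glucosamine standard, but a constant response factor would rescale Vmax without moving the half-maximal point.

GFP tagging works best on soluble proteins that fold independently and have a terminus to spare. A 27 kDa partner could in principle disturb folding or obstruct the active site. However, NagA is a soluble enzyme being made in its own host, its catalytic metal site lies within a barrel domain, and its substrate is small enough that a tethered neighbour is unlikely to restrict access. Gel filtration also removes aggregates, and any remaining inactive molecules would lower the apparent turnover number while leaving Km alone. Shifting Km severalfold would require distortion of the binding site in the active molecules, which nothing here suggests.

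The plot should therefore be a rectangular hyperbola reaching half-maximal rate at about 2 mM. Rates should be roughly 5% of Vmax at 0.1 mM, 33% at 1 mM, 71% at 5 mM, 83% at 10 mM and 91% at 20 mM. The curve will still be rising gently at the top concentration, so Vmax should come from a nonlinear fit.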